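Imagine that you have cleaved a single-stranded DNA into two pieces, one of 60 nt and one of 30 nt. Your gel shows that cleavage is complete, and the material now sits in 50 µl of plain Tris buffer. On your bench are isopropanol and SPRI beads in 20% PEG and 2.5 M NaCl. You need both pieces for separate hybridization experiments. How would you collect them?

You might expect 41% isopropanol to bring everything down. In fact, it captures most of the 60-mer and hardly any 30-mer, which needs about 53% for half recovery. We can use that gap.

Add 87 µl of beads and 95 µl of isopropanol, and collect the longer piece on the magnet. Transfer the supernatant, then add another 147 µl of beads and 246 µl of isopropanol. You now have 54.5%, with PEG still at 7.5%, and should catch somewhat over half the shorter piece. Any 60-mer missed earlier comes along too, so check both fractions on a gel.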